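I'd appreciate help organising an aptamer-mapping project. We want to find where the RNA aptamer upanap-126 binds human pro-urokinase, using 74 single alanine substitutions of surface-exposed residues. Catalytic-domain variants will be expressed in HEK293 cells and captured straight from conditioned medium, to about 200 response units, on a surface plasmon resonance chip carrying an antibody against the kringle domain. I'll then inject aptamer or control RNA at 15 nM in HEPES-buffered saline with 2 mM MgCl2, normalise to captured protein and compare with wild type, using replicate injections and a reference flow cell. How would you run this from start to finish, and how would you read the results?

Let's ask what differs between variant and wild type besides one side chain. Expression varies, but capture washes away the medium and normalisation corrects for loading, provided each variant is full-length pro-urokinase carrying the kringle. With 200 response units of a roughly 50 kDa protein, an aptamer of around 25 kDa gives roughly 100 units at saturation, which is ample.

Misfolding wouldn't cancel, because the kringle antibody could still capture a damaged protease domain. However, single surface alanines rarely unfold a domain, and secretion filters out many that do. We might get an isolated false hit, but hardly a convincing patch.

So we first titrate wild type to confirm that 15 nM is below saturation. For each variant, we capture, let the baseline settle, inject control RNA and identically folded aptamer, follow dissociation and regenerate. We intersperse wild type, buffer and mock medium, subtract reference and blank signals, and divide by capture level.

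We then map reproducible losses, say twofold or more, onto the structure. We confirm hits with concentration series and check folding by activity after plasmin activation or with a conformation-sensitive antibody. A cluster of well-folded hits marks the likely binding site, while isolated hits stay provisional and unchanged residues may still be minor contacts.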